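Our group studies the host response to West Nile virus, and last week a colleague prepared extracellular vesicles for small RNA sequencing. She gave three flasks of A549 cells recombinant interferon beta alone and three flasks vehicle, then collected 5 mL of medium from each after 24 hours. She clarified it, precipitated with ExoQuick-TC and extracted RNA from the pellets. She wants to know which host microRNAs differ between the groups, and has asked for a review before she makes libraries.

The preparation suits the question, and she can go ahead.

Precipitation causes trouble when the medium comes from cells releasing a flavivirus. The polymer collects virions together with vesicles, so viral genomes, and possibly host RNA associated with the virions, enter only one side of the comparison. In that case, clarified medium from every group is given RNase A, held at 56°C for an hour and spun before precipitation. The heat opens the virions to the enzyme, while surviving vesicles protect their contents.

Her flasks received only interferon or vehicle. None was infected, so there are no virions to remove. Heating would add handling and risk losing some cargo from samples that are already small.

She should check RNA yield with a sensitive assay, prepare all six libraries in one batch, and compare the groups with her usual count-based analysis. Her report should describe the material as a mixed vesicle preparation, because polymer precipitation does not yield pure exosomes. Nothing she has done needs repeating.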